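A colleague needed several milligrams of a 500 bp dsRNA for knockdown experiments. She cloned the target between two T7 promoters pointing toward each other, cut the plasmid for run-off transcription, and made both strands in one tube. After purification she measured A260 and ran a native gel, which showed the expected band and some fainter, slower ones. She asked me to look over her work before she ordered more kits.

I would rebuild the template first. Inward-facing promoters sacrifice yield in vitro, probably because opposing polymerases interfere. Point two promoters outward, about 225 bp apart, each transcribing its own target copy. Keep the copies as direct repeats so that both strands are made. Expect roughly three to seven times more dsRNA, but confirm this in a pilot because the evidence is limited. Her slower bands may be multimers. To reduce them, put three terminators beyond each copy, linearize in the backbone, and treat with DNase and RNase T1 before purifying.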